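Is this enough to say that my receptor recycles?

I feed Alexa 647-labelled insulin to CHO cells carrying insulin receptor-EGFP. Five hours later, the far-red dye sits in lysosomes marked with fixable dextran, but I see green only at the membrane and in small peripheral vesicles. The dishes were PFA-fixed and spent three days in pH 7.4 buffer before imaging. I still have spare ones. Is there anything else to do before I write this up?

**Best answer**

Permeabilize a spare dish and look again. Use 0.25 mg/mL saponin in neutral PBS, at room temperature, for 20 minutes. Image it beside an untreated dish, both in neutral buffer, with the same laser power, gain and contrast. Compare background-corrected GFP in the dextran spots, and include insulin-free and untransfected controls.

You would think that three days in buffer had ruled out any pH effect, but lysosomal GFP can stay invisible through fixation and storage. In an acidic lysosome, fewer than one EGFP molecule in ten fluoresces, while your insulin dye keeps glowing. That looks just like the two parting company. Leftover acid is an unproven explanation in fixed cells, and the evidence is scant, so test it on your own dishes.

If the spots turn green, the tag was there all along. If they stay dark, it could have been digested, so try a receptor antibody and a fresh uptake with lysosomal protease inhibitors. Until then, write "GFP was not detected after permeabilization" and hold off on claiming recycling.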